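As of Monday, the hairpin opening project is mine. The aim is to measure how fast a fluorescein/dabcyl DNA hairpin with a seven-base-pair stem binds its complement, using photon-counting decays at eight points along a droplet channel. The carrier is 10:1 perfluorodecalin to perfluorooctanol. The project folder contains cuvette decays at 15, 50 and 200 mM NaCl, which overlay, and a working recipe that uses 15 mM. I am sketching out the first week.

Those overlapping curves tempt me to keep the recipe, but they only describe bulk solution. Inside droplets of this formulation, low salt can alter the decay anyway, apparently through the interface. More salt restores it. I cannot assume the size or direction of the error, so I cannot simply subtract it.

Both aqueous syringes therefore get 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2, and I will start with 1 µM hairpin.

My first runs will compare chip with cuvette for hairpin alone and for finished duplex. I want matching components and a joint fit with reduced chi-squared under 1.1. Since 150 mM is established for only one construct, a mismatch means going higher in both formats, then trying a better-passivating surfactant if necessary. Next I will confirm that equilibrated samples stay constant across all eight points.

Only then will I mix. Fitting F = (1−α)F_start + αF_product, with fixed, normalised references and instrument response convolution, gives the duplex fraction α. Distance divided by measured droplet speed gives its time.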